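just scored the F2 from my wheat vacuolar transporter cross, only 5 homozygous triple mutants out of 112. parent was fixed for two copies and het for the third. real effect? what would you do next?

Yes, the shortage is real if the genotype calls hold. You would expect 28 triples, and getting 5 gives a chi-square of about 25 (p below 0.0001). My best bet is poor transmission of triple-mutant gametes, probably pollen.

Start by counting the other two classes at the segregating locus, then work through these possibilities:

1. Roughly 51 wild type to 56 heterozygotes suggests poor transmission through one sex, because that depletes heterozygotes too. Reciprocal crosses will show which.
2. Roughly 36 to 71 suggests that triples are lost as embryos or seedlings. Check whether ungerminated or shrivelled seeds were left out, and genotype those. Surface-sterilising and germinating on damp paper after three days at 4 °C may recover weak ones, with embryo rescue as the fallback.
3. Roughly 28 to 79 suggests that triples are being called as heterozygotes, which is easy when primers also amplify a homoeologue. Sequence the five triples and a dozen heterozygotes with copy-specific primers, and redesign the assay if they disagree.

These patterns can blur at this sample size, so I would next cross the parent genotype with wild type in both directions and genotype about 80 to 100 progeny from each, which means around six to eight ears per direction. Half should inherit the third mutant allele. A drop only with the mutant as father indicates a pollen defect, and a drop as mother indicates a female one. If both are normal, look for aborted grains in selfed ears.

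Your double-mutant heterozygous siblings from this F2 will serve for those crosses. Stain their pollen too, remembering that normal-looking pollen can still compete badly.

Before attributing it to the transporter, check an independent allele or a family segregating for a different copy, because a linked mutation could also distort the ratio. Meanwhile, keep and bag the five triples. If they are fertile, their seed will save you screening about 22 plants for each new one.

If the transporter is MTP1, triples can be this scarce, and zinc from ordinary compost can build up in their flowers and sterilise both sexes. While they are still seedlings, wash the roots clean and move them into equal volumes of sand and perlite, giving a complete feed with only 0.005 micromolar zinc three times weekly. The rescue may vary with cultivar, so keep heterozygous siblings as backup.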